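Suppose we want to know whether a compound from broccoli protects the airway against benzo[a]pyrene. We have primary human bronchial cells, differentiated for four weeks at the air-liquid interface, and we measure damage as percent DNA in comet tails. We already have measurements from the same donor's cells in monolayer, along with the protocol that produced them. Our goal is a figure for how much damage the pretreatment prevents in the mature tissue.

To measure protection, you first need damage that stands clear of background. Bulky adducts show up when hydroxyurea and cytarabine stall their repair, leaving breaks. Monolayers tolerate the customary 1 mM and 10 µM, but in differentiated cultures that mixture damages even vehicle controls, squeezing the response you hope to reduce. So titrate both downward, centering on 0.25 mM and 2.5 µM in the basal medium for the 24-hour exposure. Benzo[a]pyrene should remain detectable from about 0.57 µg/cm² apically. The evidence is limited, so confirm that separation before adding your protective compound.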